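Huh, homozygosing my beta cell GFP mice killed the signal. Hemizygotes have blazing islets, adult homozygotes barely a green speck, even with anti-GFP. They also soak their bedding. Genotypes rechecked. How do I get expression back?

Your homozygotes have probably lost their beta cells and become diabetic, which would explain both the missing GFP and the wet bedding. Check blood glucose today against hemizygous and wild-type littermates. Repeated nonfasted readings above about 250 to 300 mg/dL indicate diabetes. Tell the vet now, keep water plentiful, change bedding often and monitor weight.

The likeliest cause is that doubling the transgene dose is toxic to beta cells. The other main possibility is that the insertion disrupts a gene they need, which only matters when both copies are hit. Silencing alone wouldn't explain the urine.

To confirm, stain pancreas sections for insulin, glucagon and GFP. Shrunken, glucagon-dominated islets with few insulin-positive cells support beta cell loss, while plentiful insulin-positive cells without GFP would point to silencing. Looking at pups and weanlings will show whether the cells form and then disappear, and mapping the insertion will show whether a gene is interrupted.

The practical fix is to go back to hemizygotes, breeding them to wild types and pausing homozygote production. You're unlikely to recover the signal in affected adults. Run a glucose tolerance test on the hemizygotes too, since bright islets can still be mildly impaired. If they are, or you need homozygotes, switch to a validated reporter, such as Ins1-Cre with a Rosa26 fluorescent reporter.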